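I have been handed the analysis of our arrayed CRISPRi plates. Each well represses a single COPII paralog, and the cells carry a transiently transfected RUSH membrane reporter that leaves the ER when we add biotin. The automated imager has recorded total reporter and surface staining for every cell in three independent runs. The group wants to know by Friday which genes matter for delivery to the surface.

My first thought was to rank well averages. But each well retains a sister paralog that may cope with modest cargo loads, and most transfected cells express modest amounts. A real hit could show mainly in the brightest cells and disappear in the average.

So I will turn off any upper brightness filter and keep healthy reporter-positive cells, even those without surface staining, after checking detector saturation and antibody titration. Transport will be surface over total signal, both background-corrected.

Before looking at genes, I will define high as the top fifth of each run's non-targeting controls, halve the remainder into low and medium, and apply those boundaries throughout that run. I want at least 50 to 100 cells per class, condition and run.

For each class and run, R is median knockdown transport over median control transport. I will report 100 × (1 − R) for all three classes, with high as primary, and test both log R and log R(high) − log R(low) against zero across runs.

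Compensation is only an inference, and our reporter may behave differently from VSVG. I will check that transport-versus-expression curves separate as load rises and that hits survive another cutoff.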